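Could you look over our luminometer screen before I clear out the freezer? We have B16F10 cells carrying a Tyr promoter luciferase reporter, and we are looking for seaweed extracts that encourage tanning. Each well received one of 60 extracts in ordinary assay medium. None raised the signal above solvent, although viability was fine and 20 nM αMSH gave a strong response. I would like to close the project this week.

Closing now could discard extracts that amplify αMSH. Your reporter cells have no keratinocytes to supply that signal, and the positive control works because it brings its own.

Titrate αMSH around 0.2 nM and choose the highest dose that leaves luminescence at baseline. Rescreen with this dose added alongside each extract, comparing against that dose alone. An extract that raises the signal only in combination is a candidate potentiator, which you should confirm by measuring melanin. Nobody knows how often this rescues a negative, so keep your stocks until you have checked.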